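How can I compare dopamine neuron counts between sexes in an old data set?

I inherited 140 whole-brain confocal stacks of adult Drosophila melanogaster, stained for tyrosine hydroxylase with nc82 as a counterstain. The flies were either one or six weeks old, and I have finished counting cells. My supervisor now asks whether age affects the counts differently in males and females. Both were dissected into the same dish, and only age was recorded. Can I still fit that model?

Yes, because the nc82 channel lets you recover each brain's sex with close to 100% accuracy, without registration.

Get a few stacks of known sex and compare single slices at matching depths. Males have an expanded ring of neuropil around the mushroom body peduncle, a thicker arch above the central complex, and a larger lateral junction where these meet. Inspect those first, then the pars intercerebralis region at the dorsal midline, which is also larger in males.

The familiar DA1 glomerulus should only support your call. Glomeruli carry a weaker signal, and mistakes shrink the effect you want to estimate. With balanced sexes and a fraction e mislabeled at random, a sex difference is multiplied by 1 − 2e, so 15% errors would erase 30% of it.

Evidence for visual scoring comes from one laboratory, so first test yourself blind on fresh brains of known sex at both ages. Then score your archive with the tyrosine hydroxylase channel hidden, setting aside damaged or unevenly stained brains. Finally, fit count against age, sex and their interaction. The interaction answers your supervisor's question.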